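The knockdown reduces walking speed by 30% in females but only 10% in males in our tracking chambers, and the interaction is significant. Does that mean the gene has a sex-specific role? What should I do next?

Possibly, but so far you've shown a sex-dependent effect of the knockdown, which could simply be stronger in females.

1. Reanalyse log speed, with chamber as the replicate if animals were grouped, since different baselines can create an interaction on the raw scale. Check that tracking works equally well in both sexes.
2. Measure knockdown by qPCR in the relevant tissue of each sex. X-linked drivers in particular can differ in strength.
3. Repeat with an independent RNAi line or a mutant, including driver-only and RNAi-only controls for both sexes.
4. Compare virgin and mated females, as egg load and mating can affect walking.
5. If these are Drosophila, measure the chambers' internal height. A low ceiling can alter walking more in females, probably because they are bigger, and might exaggerate their deficit. If it's under 3 mm, see whether the interaction holds at 3 mm.

If the difference survives with comparable knockdown, call it sex-biased, since males seem affected too. In flies, feminising the targeted male cells with transformer would then test whether their sexual identity is responsible.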